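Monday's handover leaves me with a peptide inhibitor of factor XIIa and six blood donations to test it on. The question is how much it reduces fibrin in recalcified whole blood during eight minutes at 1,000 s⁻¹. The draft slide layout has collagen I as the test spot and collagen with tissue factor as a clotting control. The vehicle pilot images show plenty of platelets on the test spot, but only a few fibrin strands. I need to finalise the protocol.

Those few strands bother me. Even a perfect inhibitor could remove very little, so this layout risks making the peptide look weak.

I will promote the tissue factor (TF) spot to primary readout. The cascade diagram suggests that TF bypasses XIIa, but with immobilised TF in a short arterial run, part of the fibrin can still require XIIa. I may see the larger absolute loss there, and that would not by itself mean poor selectivity.

First, I will coat paired 2 µL spots with 50 µg/mL fibrillar collagen I, wait an hour and rinse. The downstream one gets about 500 pM TF before blocking.

Next comes the check that matters most. The evidence is thin and other labs get mixed results, so I need to see the effect in our chamber. I will titrate TF with vehicle and corn trypsin inhibitor (CTI), aiming for vehicle fibrin to build mainly between four and eight minutes. If CTI changes nothing, I will adjust TF before passing any verdict on the peptide.

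Each donation then supplies five conditions: vehicle, peptide, CTI at 40 µg/mL from collection, inactivated VIIa at 1 µM, and both reference blockers. I need TF to speed fibrin formation, inactivated VIIa to suppress it, and the two blockers to beat either alone.

Immediately before the chamber, ten parts blood will meet one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂. I will image platelets and fibrin at two-minute intervals, set the threshold to exclude platelet-bound fibrinogen, and log fibrin onset.

For every donor and spot, I will compute Δ = vehicle coverage − inhibited coverage, followed by Δ(with TF) − Δ(without TF). Baselines go beside these, because collagen's low starting value may explain some of the contrast. I will not quote percentages from near-background signals.

My conclusion will cover only this shear and this density of immobilised TF.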